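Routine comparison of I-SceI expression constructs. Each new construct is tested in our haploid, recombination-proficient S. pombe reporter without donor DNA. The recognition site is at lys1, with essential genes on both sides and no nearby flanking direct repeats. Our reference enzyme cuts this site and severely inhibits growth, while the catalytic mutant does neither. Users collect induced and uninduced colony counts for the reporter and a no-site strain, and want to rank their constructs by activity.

Survival can hide cutting when a site lies near a dispensable chromosome end, because cells can lose the tip and gain a new end through a repeat farther inward. Our site has essential genes on both sides, so losing either fragment is fatal, and the controls confirm the expected response. Use the ordinary killing assay.

1. Plate equal dilutions on inducing and noninducing medium, in replicate. The uninduced plates establish how many viable cells you started with.
2. Divide induced by uninduced colony-forming units for each construct. This removes differences in culture density.
3. Divide that ratio by the matching ratio in the no-site strain. This corrects for effects of the medium or protein that do not involve the target.
4. Include the reference enzyme and catalytic mutant in each run. They show that induction worked and that killing requires catalysis.
5. Rank the constructs, taking lower survival as greater activity, since cutting here prevents colony formation.
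6. If several constructs reach the survival floor, shorten or weaken induction. A saturated assay cannot separate fast enzymes.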